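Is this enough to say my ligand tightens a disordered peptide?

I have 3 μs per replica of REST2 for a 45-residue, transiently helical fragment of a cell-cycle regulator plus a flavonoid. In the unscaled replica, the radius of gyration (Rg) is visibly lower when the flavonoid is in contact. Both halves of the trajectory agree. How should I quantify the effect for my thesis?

You need one more simulation first: the fragment without flavonoid, using the same force field, box and temperature ladder for about as long. That apo run is your baseline.

Your contact-free frames may be biased, possibly because the ligand holds on to compact shapes and leaves the stretched ones behind. They can exceed apo by something like 1 Å even when convergence checks pass, and that could be your entire signal. How widely this happens is not established, so compare your own unbound frames with apo.

Define bound as any heavy-atom contact within 6 Å, then quote Rg(bound) − Rg(apo), combining blocking errors in quadrature. Without apo, your thesis can say only that bound and unbound frames differ.

Keep going if the size change disappears. Compute Sα, a smooth count of helical six-residue windows, and plot −RT ln P(Rg, Sα) for both ensembles. Count the frames with Sα above a cutoff just past the main apo minimum and Rg within the compact basin, then vary both cutoffs. That fraction can rise while mean Rg stays put.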